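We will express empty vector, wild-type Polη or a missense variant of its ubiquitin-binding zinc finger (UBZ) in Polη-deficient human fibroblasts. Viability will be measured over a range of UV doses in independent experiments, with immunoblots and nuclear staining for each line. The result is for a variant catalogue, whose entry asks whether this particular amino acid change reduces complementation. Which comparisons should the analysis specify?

The primary comparison will be the variant against wild type, with empty vector defining the absence of rescue.

A second design would be needed if we meant to infer from a failing mutant that the UBZ is required. With ectopic expression in such fibroblasts, a UBZ point mutant can accumulate poorly on chromatin and protect much less than a nuclear-targeted truncation without the domain. The catalogue, however, asks about the variant itself. Any harm done by the substitution belongs in the answer, whether or not it comes from lost ubiquitin binding, and no truncation result would change that entry.

We will divide viability at each dose by that of the same line unirradiated. We will then compare variant and wild type within each experiment and report the difference with a confidence interval across experiments. The blots and staining will accompany the curves so that readers can judge abundance and localization.

We will proceed with the three planned groups and record any reproducible deficit as reduced complementation by this variant under ectopic expression.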